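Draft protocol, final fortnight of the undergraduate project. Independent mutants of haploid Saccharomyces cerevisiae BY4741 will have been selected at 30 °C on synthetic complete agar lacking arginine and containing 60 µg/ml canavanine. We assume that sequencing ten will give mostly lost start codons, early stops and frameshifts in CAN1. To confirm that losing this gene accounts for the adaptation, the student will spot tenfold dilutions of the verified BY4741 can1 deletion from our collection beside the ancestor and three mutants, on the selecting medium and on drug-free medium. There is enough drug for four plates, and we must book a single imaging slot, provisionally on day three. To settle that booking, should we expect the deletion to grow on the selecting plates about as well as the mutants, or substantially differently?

A spot grows on these plates when its cells keep enough canavanine out of their proteins to go on dividing. The drug enters mainly through the arginine permease Can1, so we need to ask whether removing the gene differs from breaking it. Lost starts, early stops and frameshifts should mostly leave no working permease, just as the deletion does.

Could the mutants owe their growth to something extra? We have not sequenced them yet, but loss of CAN1 is by far the usual route to resistance at this dose, and it is sufficient in one step. A single plate selection gives little opportunity for a second adaptation to accumulate. A partly functional allele would, if anything, leave a mutant more sensitive than the deletion.

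Could the drug reach the deletion by another door? The general amino acid permease Gap1 can carry it, but is largely inactive with the ammonium in standard synthetic complete medium. Even with a different nitrogen source, that door would be equally open in the mutants.

We should also consider whether poor growth for another reason could hide resistance. BY4741 needs histidine, leucine, methionine and uracil, which the medium supplies, and it makes its own arginine, so neither omitting arginine nor losing its transporter should starve it. The deletion is verified and shares that background, and our drug-free plates will already reveal any general growth defect. Finally, the ancestor may throw a few resistant colonies in its densest spot, but we would not confuse those with growth down the whole dilution series.

None of this gives us a reason to expect a substantial difference. We can be very confident that the deletion will grow about as well as the mutants while the ancestor fails, and since such spots typically develop in two to three days at 30 °C, we should keep the day three booking.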